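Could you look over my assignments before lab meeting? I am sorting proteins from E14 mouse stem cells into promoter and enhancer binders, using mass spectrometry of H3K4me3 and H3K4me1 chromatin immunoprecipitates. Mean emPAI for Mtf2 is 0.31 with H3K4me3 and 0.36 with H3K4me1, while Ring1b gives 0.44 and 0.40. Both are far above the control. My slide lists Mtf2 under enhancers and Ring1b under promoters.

Mark both calls unreliable, because both proteins are Polycomb subunits. Your pulldowns read the marks across everything a protein covers, and Polycomb extends around weakly active promoters into chromatin with similarly little of either mark. Near ties are expected. PRC2 members such as Mtf2 drift toward false enhancer calls, while PRC1 members can fall the other way.

Show the H3K4me3/H3K4me1 ratios, 0.86 and 1.10, and flag every other PRC1 or PRC2 subunit by identity too. Describe Mtf2 as possibly bound around repressed promoters, then check its full domains in ChIP-seq tracks.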